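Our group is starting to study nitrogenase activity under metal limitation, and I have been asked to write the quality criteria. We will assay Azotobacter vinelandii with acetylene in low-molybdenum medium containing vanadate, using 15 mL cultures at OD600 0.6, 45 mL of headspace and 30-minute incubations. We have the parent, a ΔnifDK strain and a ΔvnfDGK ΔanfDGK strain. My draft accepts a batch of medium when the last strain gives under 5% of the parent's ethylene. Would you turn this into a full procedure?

The customary reasoning is that a strain with only the Mo nitrogenase must fall silent once Mo is gone, but that rule would have you rejecting good medium. With vanadate present, this mutant can equal its parent in both ethylene output and ethane fraction. It makes plenty of NifDK and keeps its FeV-co biosynthesis genes, so the protein may be running on the vanadium cofactor. Judge depletion by measuring Mo instead.

First, scavenge the medium with Mo-starved cells for one hour, since acid washing and pure reagents leave around 2–4 nM. Spin out the cells, filter, and keep the medium in polypropylene.

Second, exhaust internal stores through three or more passages with ammonium and without added Mo. Wash the cells and allow about eight hours of derepression at OD600 0.3 with 1 µM vanadate.

Third, calibrate for about 250 ppm ethylene from all three strains. This comes from 25 × rate × OD600 × culture mL × minutes / headspace mL, with a rate near 1.7 nmol/min/mL at OD600 1.

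Fourth, inject 50 µL for ethylene, and 500 µL onto Porapak N at 60°C for ethane. Require that 0.3% ethane be detectable. Anticipate about 0.6% from the parent and double mutant, and 1.2% from ΔnifDK.

Fifth, use cell-free bottles for background, and include parent cultures with 1 µM Mo, which should reach roughly 2,100 ppm. Confirm genotypes by PCR and immunoblot for NifDK, VnfK and VnfG.

Finally, accept the batch when ICP-MS shows cellular Mo below 0.7 pmol per mL at OD600 1. Each pmol supports roughly 0.2 nmol ethylene/min, so that much explains a rate of only 0.14, under a tenth of what you expect.

Mark the ranges as provisional until your own pilot supports them, because the evidence is narrow. FeV-co loading remains an inference unless you test cultures without vanadium and analyze purified NifDK.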